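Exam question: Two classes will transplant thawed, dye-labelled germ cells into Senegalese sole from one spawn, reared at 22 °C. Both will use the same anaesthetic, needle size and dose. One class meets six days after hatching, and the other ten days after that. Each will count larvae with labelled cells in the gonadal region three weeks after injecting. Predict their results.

Model answer: The recipients differ in maturity, and it is tempting to predict a steady decline as immunity develops. However, if an organ welcomes incoming cells only briefly, attempts on either side of that interval will both do badly.

This probably explains the pattern in sole. The first class will have pelagic larvae, and the second will have larvae finishing metamorphosis. Both should expect about 10% incorporation or less, and might wrongly infer that age is irrelevant.

The favourable stage falls between their sessions. Sole injected at the onset of metamorphosis give a little over 25%. Each class should therefore be supplied with larvae about ten days old at 22 °C, using staggered spawns. These should be staged daily, and chosen when they are near 5.2 mm and beginning to transform, but not yet settled.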